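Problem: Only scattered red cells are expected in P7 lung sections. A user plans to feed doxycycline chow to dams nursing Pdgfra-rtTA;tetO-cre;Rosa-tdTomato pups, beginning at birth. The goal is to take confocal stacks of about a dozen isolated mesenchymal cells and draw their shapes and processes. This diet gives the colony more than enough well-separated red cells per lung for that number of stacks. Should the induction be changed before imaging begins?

A hasty diagnosis would call the scattered labeling a failure and add a procedure that this project does not need.

Sparse labeling is a real problem when the question is how much a lineage contributes. In the first-week lung of this strain, maternal chow alone marks far fewer cells than chow together with injection of the pups, and the missed cells can make the lineage seem small. For that kind of work, each pup gets 100 mg/kg doxycycline intraperitoneally at P0 in addition to the dam's diet.

Here the aim is to draw a few individual cells, and the diet already supplies enough. The outline of a labeled cell does not depend on how many of its neighbors were missed. Unlabeled neighbors actually help, since touching red cells make it harder to tell which cell owns a process.

Proceed as follows.

1. Leave the dam on ordinary food until she gives birth, so that induction is postnatal.
2. From P0 until collection at P7, provide chow with 625 mg doxycycline per kg of food.
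3. Confirm the pups' genotypes. Prepare undosed animals of the same genotype alongside them, in which red cells should be rare.
4. Cut sections thick enough to contain whole cells, and select red cells that stand clear of other labeled cells.
5. Acquire stacks spanning each cell body and all of its processes. Exclude cells cut off at a section surface, because their outlines are incomplete.
6. Describe the images as examples of cells labeled during the first postnatal week. The drug is available throughout, so the label does not date a cell's Pdgfra expression to birth.
7. Report the shapes without using the number of red cells as a measure of lineage size.

No correction is needed. Keep the chow-only schedule and begin imaging.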